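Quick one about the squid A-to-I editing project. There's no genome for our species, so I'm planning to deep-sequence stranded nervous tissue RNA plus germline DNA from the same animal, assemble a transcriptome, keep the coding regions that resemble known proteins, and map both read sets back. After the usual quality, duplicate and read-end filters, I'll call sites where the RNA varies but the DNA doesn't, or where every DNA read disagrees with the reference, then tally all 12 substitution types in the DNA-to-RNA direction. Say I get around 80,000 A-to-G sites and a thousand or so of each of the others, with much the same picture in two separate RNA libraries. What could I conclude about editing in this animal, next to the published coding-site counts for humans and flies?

Let's ask what else could make one substitution type stand eighty times above the rest. Our first candidate is the assembled reference, which can contain errors, merge paralogues and attract misplaced reads. Both RNA libraries would share those faults, so their agreement doesn't settle this. But differences between gene copies should generally appear in the DNA reads too, and any that slip through should give G-to-A, C-to-T and T-to-C in comparable numbers. To explain our result, assembly or alignment would have to create about 79,000 extra calls in just one direction on the coding strand. The other eleven classes put such artefacts at around a thousand each.

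Next we consider inherited variation and sequencing error. The DNA comes from the same animal, and a missed heterozygote is about as likely to look like G-to-A as A-to-G. Library and sequencing errors have biases, but an isolated eightyfold excess that survives filtering in two libraries is far beyond what we would expect from them. The sites where all DNA reads disagree with the reference also make sense, because the assembler writes G wherever most transcripts are edited.

Finally, we need a fair comparison between species, since counts depend on depth, tissue and thresholds. Human and fly coding tallies run roughly from the hundreds to the low thousands, depending on criteria. Deep sequencing of nervous tissue could widen the gap, but both species have been searched extensively, so it is unlikely to explain a difference of tens of times or more.

We can conclude that this animal's nervous tissue has extensive A-to-I editing, with roughly 79,000 real coding sites and a false share of around 1 to 2%. That is one to two orders of magnitude or more above the human and fly counts, and probably an undercount, since we kept only recognisable coding regions. How many sites change amino acids needs codon annotation, and the tally alone doesn't show that they are adaptive.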